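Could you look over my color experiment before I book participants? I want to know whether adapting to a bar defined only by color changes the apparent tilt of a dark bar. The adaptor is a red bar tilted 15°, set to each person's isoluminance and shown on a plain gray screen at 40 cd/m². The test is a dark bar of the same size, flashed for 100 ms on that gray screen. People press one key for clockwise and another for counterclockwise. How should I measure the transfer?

Your displays are suitable as they stand. A plain test field can hide transfer when the adaptor sits in a texture, such as inducing lines or noise, because the background then changes along with the contour. Both of your bars appear on the same plain gray, so that concern does not apply and the ordinary procedure will do.

Collect an unadapted baseline over a range of test angles around vertical. Then run red-adaptor and dark-adaptor blocks in counterbalanced order, with top-up adaptation before each trial and recovery time between blocks.

For each person and condition, fit P(clockwise) = 1/(1 + exp(−a(x − b))). Here x is the test angle, a describes steepness and b is subjective vertical. Take adapted b minus baseline b as the aftereffect.

Compare the two adaptors within participants, and report both shifts with confidence intervals. If the dark-to-dark shift is solidly above zero, you can also divide the red-to-dark shift by it. Should transfer prove small, a change of background will not be the explanation.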